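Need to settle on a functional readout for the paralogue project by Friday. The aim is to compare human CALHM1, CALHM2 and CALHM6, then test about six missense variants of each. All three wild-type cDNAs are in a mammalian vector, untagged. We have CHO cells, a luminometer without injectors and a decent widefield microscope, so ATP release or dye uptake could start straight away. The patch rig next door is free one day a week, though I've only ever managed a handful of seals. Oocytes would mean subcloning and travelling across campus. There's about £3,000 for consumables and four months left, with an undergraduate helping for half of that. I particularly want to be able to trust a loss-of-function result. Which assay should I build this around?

I'd build it around ATP release in CHO cells, backed by surface expression and a little patching. The catch is that only CALHM1 opens reliably on calcium removal. CALHM2 gating is unsettled, and CALHM6 gives no detectable release this way, probably because it stays largely intracellular. Even functional CALHM6 could therefore look dead, so establish each wild-type signal before making its variants.

1. Test the wild types and empty vector now. About 24 hours after transfection, compare 2 mM calcium with divalent-free buffer containing 1 mM EGTA, with and without high potassium. Sample at 2, 5 and 15 minutes, spin, and add luciferase reagent by hand. Make standards in each buffer, and include LDH and 20 µM ruthenium red controls.

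2. Check trafficking by surface biotinylation, with a cytosolic protein as the negative control. Unless you have validated antibodies, add a small C-terminal tag before mutagenesis and confirm that it preserves activity.

3. Decide at three weeks. I'd proceed with any paralogue giving at least threefold over vector in three transfections without raised LDH.

4. Run variants beside wild type in at least three independent transfections, with CALHM1 W114A as an inactive control. Titrate wild-type DNA to compare at matched expression. Low release with normal surface protein supports a channel defect, whereas low surface protein suggests folding or trafficking. Watch viability, since a toxic gain of function can look like a loss.

5. Confirm two or three key variants by whole-cell recording, ideally with your neighbours doing the patching.

Allow roughly £1,000 for constructs and sequencing, £900 for transfection and assays, and £800 for protein work, keeping the rest spare. The undergraduate can take on mutagenesis and plates.

If CALHM2 or CALHM6 stays silent, limit its variants to expression and localisation. Mouse macrophages give CALHM6-dependent release over three hours with poly(I:C), LPS and 1 mM ARL 67156 in normal medium, but validating human rescue in knockout cells is probably beyond your four months. Oocytes are the better choice if you need gating measurements across the panel, as they're much easier than patching, but human CALHM2 and CALHM6 may be silent there too, so pilot the wild types first. I'd skip dye uptake, which adds little specificity.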